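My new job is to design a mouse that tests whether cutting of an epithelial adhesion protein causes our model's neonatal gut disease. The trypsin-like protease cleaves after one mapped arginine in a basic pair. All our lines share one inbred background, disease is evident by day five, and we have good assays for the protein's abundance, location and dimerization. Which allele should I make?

Strain modifiers would be most people's first concern, but the shared background disposes of that.

What bothers me is that our assays all stop short of performance, so a defect further along would go unseen. Some bacteria clear milk agar beautifully yet barely grow alone on milk protein, because that takes a second enzyme.

My equivalent would be a handsome junction in a leaking gut. Two alanines at this site give just that, though the reason is unsettled. The pups resemble nulls, and I'd misread their sickness as failed rescue.

I'll swap only the P1 arginine, preceding the cut, for glutamine, and touch its neighbor only if diseased tissue still shows substantial cleavage. Homozygotes without the disease will go beside wild types, protease knockouts and substrate knockouts for survival, histology and permeability. If they match the substrate knockouts, the allele is out. Otherwise I'll score rescue on day five, while its own histology should still be normal.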